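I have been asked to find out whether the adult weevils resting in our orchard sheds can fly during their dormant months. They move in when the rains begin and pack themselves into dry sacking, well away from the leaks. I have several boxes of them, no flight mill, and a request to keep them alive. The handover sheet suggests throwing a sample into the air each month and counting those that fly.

What would a falling weevil tell me? A dormant beetle that can fly may ignore a toss entirely, so I could wrongly call the whole population flightless. Food and light may be ignored too. They need a reason to leave, and their avoidance of leaks suggests one.

I'll stand an earthen tile in a tray, half covered with water and clear of the walls, with its top wet but exposed. Then I'll put about 20 randomly chosen weevils on it. Wetness should make them want to go, and the water should stop them walking off. I'll count fliers out of the total, listing any that enter the water separately, and repeat monthly until after arousal.

This approach has support from only one darkling beetle, so I'll first try the tile and tossing on separate dormant groups, timing takeoffs to set a generous, fixed cutoff. Flight in either counts. If none fly, I'll check the setup with active weevils when available and try another escape stimulus. I can't claim muscle loss without dissection.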